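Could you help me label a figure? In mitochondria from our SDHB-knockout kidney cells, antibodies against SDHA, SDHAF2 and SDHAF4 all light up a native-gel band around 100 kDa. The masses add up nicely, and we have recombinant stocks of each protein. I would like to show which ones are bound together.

First, run cold, verified reconstitutions of SDHA–SDHAF2, SDHA–SDHAF4 and the trio beside your sample, with each protein alone at several dilutions. Adding masses misleads because disordered SDHAF4 both retards complexes and forms its own ladder. If its complexes land near 150 kDa, label your band "probably SDHA–SDHAF2, possibly with free SDHA" and draw SDHAF4 separately as inferred oligomers. Positions vary between labs, so trust your own lanes. Should you test membrane subunits too, match detergent and lipid before excluding any, since both alter migration.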